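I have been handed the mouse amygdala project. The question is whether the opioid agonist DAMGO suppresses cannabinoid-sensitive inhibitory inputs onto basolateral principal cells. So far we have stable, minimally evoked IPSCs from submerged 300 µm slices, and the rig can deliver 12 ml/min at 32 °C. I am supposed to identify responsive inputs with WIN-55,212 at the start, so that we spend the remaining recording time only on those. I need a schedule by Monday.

The obvious move is ten minutes of WIN followed by an antagonist, since that much WIN hardly washes out. But then I would be testing DAMGO with CB1 receptors occupied. All I need from WIN is a yes or no, and partial suppression gives me that. A short exposure probably leaves much less drug in the tissue.

I will run at 10-12 ml/min and 32 °C, take five minutes of baseline at one sweep per 10 seconds, and give 1 µM WIN for two minutes. I must resist waiting for a plateau. I am looking for a drop of very roughly 40%, averaged with failures and judged against baseline stretches of the same duration.

Next comes about five minutes of plain wash. DAMGO goes on only after the amplitude holds within its original range. If it stays low, I keep washing or abandon the cell.

The recovery evidence is slim and comes from rat hippocampus, so I will pilot the pulse and wash alone. If that fails, I will screen with depolarization-induced suppression of inhibition. I also want DAMGO-first controls, since restored amplitude cannot exclude receptor interactions.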